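About six seconds separate taxadiene from a native leaf compound on a gas chromatography column, and their main ions match. An enzyme that boosts the native compound can therefore seem to raise taxadiene yield. Whenever a measurement cannot separate two substances, the one being sought tends to receive the credit.

**Exercise**

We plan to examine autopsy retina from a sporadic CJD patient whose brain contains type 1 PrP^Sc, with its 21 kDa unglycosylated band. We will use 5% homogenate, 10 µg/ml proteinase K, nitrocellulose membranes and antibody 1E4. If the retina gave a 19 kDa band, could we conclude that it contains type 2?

**Solution**

Gel position corresponds to retention time, and type 2 to taxadiene. The possible impostor is known from brain, where type 1 can show 19 kDa with 1E4 after 5–10 µg/ml enzyme, perhaps because the antibody prefers a short, fragile fragment. For retina this is only a suspicion, but it could create a false difference between eye and brain.

Because underdigestion can lower the apparent size, report the type as undetermined. Sharper separation rescues taxadiene, but a better gel won't help here. Instead, digest retina at 0, 5, 10, 25, 50 and 100 µg/ml, beside both brain types and non-CJD retina, and probe with 1E4 and 3F4. Where controls read correctly above 25 µg/ml, a switch to 21 kDa would support type 1. Persistence at 19 kDa with both antibodies would support type 2.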